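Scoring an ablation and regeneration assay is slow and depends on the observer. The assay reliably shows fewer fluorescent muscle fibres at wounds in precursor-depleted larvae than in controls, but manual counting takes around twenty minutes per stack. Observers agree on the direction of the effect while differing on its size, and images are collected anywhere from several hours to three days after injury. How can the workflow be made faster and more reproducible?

I would automate the count, after checking what it includes. Fibres that are fluorescent within hours are too early to be new, and may be pre-existing or injured fibres that absorbed reporter released by ablated cells. Counting them would mask some of your effect, by an amount that varies with imaging time.

1. Image at one fixed time, such as 72 hours, with identical settings. Add pre-injury and 3-hour images of the same myotomes in a pilot to identify early labelling. Only lasting label gained from about one to two days should count as repair.
2. Crop a fixed region around the wound, segment with ilastik or Cellpose, and filter by length and orientation to remove debris and phagocytes. If touching fibres merge, count transverse profiles or measure fibre volume.
3. Validate against about twenty blinded, consensus-scored stacks not used for training, spanning both groups.
4. Freeze the settings, batch process, and review overlays blind, reporting one value per larva.

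If early labelling is substantial, confirm new muscle with EdU-positive myonuclei.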